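When testing factor XIIa (FXIIa) inhibition in flowing whole blood, it is natural to expect tissue factor (TF) to bypass FXIIa, and to treat collagen/TF as an FXIIa-independent control. Yet in recalcified citrated human blood perfused at 1,000 s⁻¹ for eight minutes, the FXIIa blocker corn trypsin inhibitor (CTI) removes substantially more fibrin, in absolute terms, on collagen I plus TF than on collagen alone, which barely clots. Severely factor XII-deficient blood also forms less fibrin on TF spots, though the reduction can be weak. FXIIa supplies part of the drive to form fibrin even on immobilised TF, so inhibition there does not by itself indicate an off-target effect.

Why the effect is larger with TF isn't established. TF may promote factor XII activation, possibly through platelet polyphosphate, or background FXIIa from blood handling may simply add to a modest TF trigger.

Test your inhibitor on collagen/TF. Coat paired 2 µL spots of collagen I at 50 µg/mL, and overlay the downstream spot with 500 pM TF. A useful reference panel for each donor is untreated blood, CTI (40 µg/mL, added at collection), inactivated factor VIIa (1 µM), and both blockers. On TF spots, inactivated factor VIIa strongly suppresses fibrin, and the combination suppresses it more than either blocker alone. Add your inhibitor at the same time as CTI for a fair comparison. Report baselines and absolute reductions, since percentages mislead when untreated fibrin is near background.

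The larger effect with TF also holds on the collagen-mimetic peptide GFOGER-GPO plus a von Willebrand factor (VWF)-binding peptide, a surface that clots well without TF. It is less marked on collagen III, rhodocytin/VWF and laminin/VWF. The coating above is the place to start in similar assays, but don't assume the result carries over to other TF densities, soluble TF, venous shear, longer runs, static plasma, other FXIIa inhibitors or CTI added after collection. A TF-free, contact-triggered surface remains appropriate when you want to isolate the contact pathway.

Results differ between labs, so check this in your own setup. Collect blood from about three donors into citrate with and without 40 µg/mL CTI, perfuse it over the paired spots, and see whether CTI removes more fibrin on the TF spot, beyond the variation between duplicate runs. Unless that check contradicts it, make collagen/TF a primary test surface for FXIIa inhibition instead of treating it as an FXIIa-independent control.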